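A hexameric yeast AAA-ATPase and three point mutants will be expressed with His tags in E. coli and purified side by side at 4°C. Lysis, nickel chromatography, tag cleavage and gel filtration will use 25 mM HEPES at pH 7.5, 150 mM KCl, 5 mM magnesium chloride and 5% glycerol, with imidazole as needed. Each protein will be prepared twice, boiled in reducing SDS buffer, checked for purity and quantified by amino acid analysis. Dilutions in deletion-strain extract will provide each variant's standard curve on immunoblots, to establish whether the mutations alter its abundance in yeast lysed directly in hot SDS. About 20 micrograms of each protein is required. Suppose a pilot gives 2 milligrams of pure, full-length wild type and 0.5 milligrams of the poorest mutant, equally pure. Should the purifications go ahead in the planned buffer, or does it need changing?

The buffer contains no nucleotide, and many AAA-ATPases need ATP or ADP to remain stable hexamers. Without it they can dissociate, aggregate or lose activity, and point mutants may suffer more than wild type. The fourfold lower yield of the poorest mutant could reflect this, although poorer expression would explain it equally well. Its importance depends on what the proteins must do.

They will be boiled in reducing SDS and used as known amounts of polypeptide. Neither assembly nor activity survives that treatment, and neither is needed for detection on the blot. Even if purification recovers only the best-folded fraction of a mutant, those molecules have the same sequence as the ones left in the pellet and should look the same once denatured. Amino acid analysis measures what was actually recovered, so earlier losses do not enter the calibration.

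Contaminants or fragments would matter more, because they would contribute amino acids without a matching signal in the full-length band. The pilot gives equally pure material at both ends of the yield range, however, and every preparation will be checked. Quantity is also ample, since 0.5 milligrams is twenty-five times the requirement. A second preparation could perform ten times worse and still suffice.

On the yeast side, a mutant that aggregates might appear scarce if only soluble protein were collected. Direct lysis in hot SDS makes that unlikely and also limits proteolysis during extraction. A mutation that weakens antibody binding is accounted for by giving each variant its own curve, while dilution in deletion-strain extract exposes standards and samples to similar background during transfer and detection. The bacterial yields themselves need say nothing about abundance in yeast.

Adding nucleotide might improve the recovery of hexamers, but that would bring no benefit to this measurement. It would also interfere with ultraviolet monitoring of the columns and replace a procedure already shown to work with an untested one. There are strong grounds for confidence in these standards, and the purifications should go ahead in the planned buffer.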